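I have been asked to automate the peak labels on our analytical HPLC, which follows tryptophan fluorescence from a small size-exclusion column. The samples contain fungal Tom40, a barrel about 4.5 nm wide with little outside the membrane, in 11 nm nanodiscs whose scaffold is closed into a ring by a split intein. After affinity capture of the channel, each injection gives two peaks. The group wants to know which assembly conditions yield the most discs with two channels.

My first instinct is to label the early peak "two", but that assumes a second barrel enlarges the particle. A closed belt caps the perimeter, so the barrel has to take the place of lipid. Pairs could be more compact and emerge later, even alongside singles made with a smaller scaffold. Detecting by fluorescence changes none of this, and swapped labels would make us optimize for the wrong product.

Is my disc that crowded? Subtracting 2 nm leaves a 9 nm bilayer, which two barrels span completely. The lipid count is roughly 2(A − nP)/0.6 for n copies, with a bilayer area A of 64 nm² and a footprint P of 16 nm², pore included. That gives 160 lipids for one copy and at most about 107 for two.

I will provisionally label the late peak "two". Evidence for this reversal is narrow, so before fixing the labels I need each peak collected separately and its barrels counted in cryo-EM class averages. Calibrated gels can back that up, since n is twice the protein-to-scaffold molar ratio.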